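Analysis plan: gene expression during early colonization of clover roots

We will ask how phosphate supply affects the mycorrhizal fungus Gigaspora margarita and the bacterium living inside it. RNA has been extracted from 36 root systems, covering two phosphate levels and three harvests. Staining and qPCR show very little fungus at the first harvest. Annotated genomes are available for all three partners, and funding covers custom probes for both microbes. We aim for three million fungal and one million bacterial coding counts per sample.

**Libraries.** Each extract will be divided before library construction. Fungal transcripts will be captured from a poly(A)-selected library and bacterial transcripts from a total RNA library. A shared library would be simpler, but coding-sequence baits may leave substantial multimapping rRNA in a eukaryotic capture even when the bacterial capture is clean. That can multiply sequencing costs several times and lose weakly expressed genes. We will share a total RNA library only where material is insufficient. Fungal transcripts without poly(A) tails fall outside the selected libraries' scope.

**Baits.** Design and counting will use the same annotation, since genes without baits are mostly lost. Baits will be screened against plant and microbial rRNA, and coding models overlapping rRNA will be excluded from counts. Screening does not guarantee a clean capture.

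**Depth.** We will use reads = desired coding counts / (target-mapped fraction × coding fraction). Initial coding fractions will be 0.9 for the bacterium, 0.45-0.55 for the selected fungus and 0.2-0.3 for the fungus from total RNA. The first harvest takes the lowest values because scarce targets perform worst.

Total RNA may also reduce the target-mapped fraction. Assuming 0.5 with selection and 0.25 without, the fungal goal requires 3 million / (0.5 × 0.45), about 13 million reads, or 3 million / (0.25 × 0.2), which is 60 million. An allowance for duplicates will be added.

**Pilot.** These planning values rest on narrow evidence, and results differ among laboratories, so they may not apply to this fungus. We will process the least colonized sample first and align it to the three genomes jointly. Multimappers will be retained so that repeated rRNA loci remain visible. We will record target-mapped, coding, multimapping and rRNA fractions and revise the depth. If rRNA dominates a shared library, we will consider rebuilding with selection.

**Completeness.** Final reads will be subsampled to confirm that gene detection levels off before phosphate treatments are compared.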